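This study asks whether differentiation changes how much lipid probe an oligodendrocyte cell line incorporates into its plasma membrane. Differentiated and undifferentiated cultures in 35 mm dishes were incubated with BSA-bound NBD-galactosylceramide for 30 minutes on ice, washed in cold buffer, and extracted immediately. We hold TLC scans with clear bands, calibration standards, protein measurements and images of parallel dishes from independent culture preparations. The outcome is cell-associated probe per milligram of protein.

A lipid's charge affects which carrier delivers it well, and therefore how much fluorescence an extract contains. Anionic sulfatide loads better with cationic FuGENE HD than with albumin, probably because it forms positively charged complexes that bind cells. Our probe, galactosylceramide, lacks the sulfate and is uncharged. That reason for changing carriers is absent, so we will use the BSA-loaded samples as collected.

Turnover experiments also need the chase medium, because labeled products escape into it. Our cultures stayed on ice and had no chase, so the cell extract is the appropriate sample.

The analysis will proceed in six steps.

1. We will inspect the parallel images for intact cells and surface labeling. Preparations with extensive detachment or fluorescent aggregates will be excluded before group identities are revealed.

2. We will identify NBD-galactosylceramide by its migration beside the standard, integrate each band, and subtract local background. Each lane will also be checked for unexpected bands.

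3. We will convert fluorescence to picomoles with the calibration series from the same plate. Samples outside its linear range will be rerun at a suitable loading.

4. We will divide each amount by the fraction of extract spotted and then by the milligrams of protein in the dish. This gives the primary outcome.

5. We will average replicate dishes within each condition and preparation, treating the independent preparation as the experimental unit.

6. We will calculate the log ratio of differentiated to undifferentiated values for each preparation. The mean and its 95% confidence interval will be converted back to a fold difference and displayed with the individual ratios.

The result will be reported as probe incorporation under cold labeling conditions. Since differentiation can change membrane area per milligram of protein, we will consider cell shape when interpreting any difference.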